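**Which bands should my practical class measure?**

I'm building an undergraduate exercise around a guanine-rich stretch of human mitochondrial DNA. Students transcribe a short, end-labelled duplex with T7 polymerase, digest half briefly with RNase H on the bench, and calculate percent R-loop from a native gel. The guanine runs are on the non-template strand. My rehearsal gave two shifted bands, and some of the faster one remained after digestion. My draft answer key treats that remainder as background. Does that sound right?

I would change the key, because that remainder may be real R-loop. When the displaced strand folds into a stable G-quadruplex, a short bench digest can leave part of the hybrid intact. Students would then fall short by the remainder's entire share of the lane.

Have them image the label directly and use the uncut sample: percent R-loop = 100 × (both shifted bands together) / (all DNA in that lane).

Validate the bands yourself beforehand:

- Transcription with 1 mM ITP and 4 mM GMP in place of GTP should eliminate both.
- Using 7-deaza-GTP and GMP should eliminate only the slower one.
- Both should migrate well above quadruplex-only DNA, made by cooling the template from 95 °C at 1 °C per minute in 100 mM KCl with 40% PEG-200.

If the answers conflict, test whether the remainder contains labelled RNA.

This behaviour is known mainly from simple model templates, and other groups' findings are mixed. Try digestion time courses on your fragment at 25 °C and 37 °C before printing the handout.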